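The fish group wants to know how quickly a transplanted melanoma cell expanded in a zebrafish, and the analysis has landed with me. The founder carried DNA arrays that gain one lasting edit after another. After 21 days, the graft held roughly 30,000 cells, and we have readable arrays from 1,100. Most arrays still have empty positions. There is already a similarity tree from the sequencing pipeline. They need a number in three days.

My first choice, estimating topology and times together in SciPhy, would take around two weeks. Keeping the pipeline's tree and re-dating it with an editing model sounds like a fair compromise, but it can return over twice the real rate, perhaps because misgrouped cells force divisions implausibly early.

Plain rescaling is safer. I will make a UPGMA tree from order-aware distances, stretch every branch by 21/(root height), and fit a birth-death-sampling model to those fixed times. The empty positions argue against saturation, though I am still assuming steady editing.

I will leave the sampling fraction free, because pinning it at 1,100/30,000 can skew growth. A second run with it pinned will show by how much.

The group gets r, birth minus death, with a warning that its interval excludes tree uncertainty and that node dates may be early. This shortcut has had little validation, so I will test exp(21r) against 30,000 and ln(2)/r against known graft doubling times. I will also start a joint run on a small random subsample as a cross-check.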